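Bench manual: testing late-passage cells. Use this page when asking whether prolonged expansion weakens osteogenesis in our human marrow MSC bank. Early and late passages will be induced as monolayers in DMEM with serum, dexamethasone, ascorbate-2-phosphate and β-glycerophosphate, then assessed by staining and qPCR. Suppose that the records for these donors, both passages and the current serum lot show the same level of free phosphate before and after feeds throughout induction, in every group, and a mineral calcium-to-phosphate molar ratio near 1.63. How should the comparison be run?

1. Review the records before choosing the medium. β-Glycerophosphate causes trouble when free phosphate falls at feeds and rebuilds at different rates in different donors or stages, because osteoblast markers follow the dose. High doses can also give a low calcium-to-phosphate ratio, for which precipitation is the leading explanation. The remedy in those cases is 3 mM sodium phosphate at pH 7.4. Results are not uniform between labs, which makes your own measurements the deciding check. Here they show steady, matched phosphate and bone-like mineral, leaving nothing for a switch to correct.

2. Prepare the existing medium with the recorded β-glycerophosphate concentration and serum lot. Those are the conditions that the measurements cover.

3. Seed early and late passages from each donor at equal density, with separate wells for staining and RNA. Pairing keeps donor differences from being mistaken for passage effects.

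4. Include uninduced wells to establish baseline, and cell-free wells to reveal background deposits. For RNA, also include induced wells without added phosphate, so that the supplement's contribution is visible.

5. Feed on the schedule used for the records, with equal volumes for all groups. This preserves the exposure already verified.

6. Harvest RNA at matched times and stain at day 28. Process both passages together so that handling does not favor either one.

7. Calculate the late-versus-early difference within each donor, then summarize across donors. Replicate wells improve precision but are not independent biological samples.

8. Measure medium phosphate again if the serum lot changes, and repeat the supplement comparison before moving to other cells, media or scaffolds. The present records do not extend to those conditions.

9. For this comparison, keep β-glycerophosphate, and interpret a consistent fall in staining and markers at late passage as reduced osteogenic capacity.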